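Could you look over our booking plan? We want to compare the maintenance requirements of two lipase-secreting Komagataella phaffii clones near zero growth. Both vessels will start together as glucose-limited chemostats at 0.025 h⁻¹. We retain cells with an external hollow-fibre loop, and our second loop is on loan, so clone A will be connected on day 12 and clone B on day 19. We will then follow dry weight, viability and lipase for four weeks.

Inoculate clone B a week later, so that both clones spend about 12 days in the chemostat. Steady readings do not guarantee equal adaptation once glucose becomes scarcer. An extra week at this rate could nearly double maintenance and reduce viability, and you would blame the clone.

Calculate volume changes as dilution rate times hours. Confirm steady state and connect each loop at about seven, or 280 hours. Treat that as a deadline as well as a minimum.

Fit each run's biomass accumulation with qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and lipase production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Include death, because the fibres also retain dead cells. If a connection slips, analyze that run separately.

The evidence for this effect comes from one strain and sets no safe cutoff. To learn how much slack you have, replicate one clone at two chemostat durations.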